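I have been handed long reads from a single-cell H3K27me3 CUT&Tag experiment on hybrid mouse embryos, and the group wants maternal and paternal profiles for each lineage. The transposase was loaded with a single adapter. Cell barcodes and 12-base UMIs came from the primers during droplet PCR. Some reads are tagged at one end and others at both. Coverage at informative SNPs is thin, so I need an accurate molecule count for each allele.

First I must compare the two UMIs within each read, treating agreement as normal. Chance alone would almost never make them agree, so I might be tempted to filter matches out. But these strands have complementary adapters, and they probably form a brief hairpin that lets the untagged 3′ end copy the 5′ tag. I should expect most doubly tagged reads to match. Dropping them could cost about half my usable data, which the allelic counts cannot afford.

I will reverse-complement one tag, reconcile the cell barcodes and set aside irreconcilable pairs. Then I will plot UMI edit distances and choose a cutoff that few pairs shuffled within a cell can pass. Below it, the copies can correct each other. Above it, a second primer probably tagged the other end, so I will leave both UMIs alone. The split may differ on our platform, so I will measure it.

Both classes stay, along with singly tagged reads. Since one fragment might acquire several UMIs, I will collapse duplicates by cell and insertion coordinates, and only then count alleles.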